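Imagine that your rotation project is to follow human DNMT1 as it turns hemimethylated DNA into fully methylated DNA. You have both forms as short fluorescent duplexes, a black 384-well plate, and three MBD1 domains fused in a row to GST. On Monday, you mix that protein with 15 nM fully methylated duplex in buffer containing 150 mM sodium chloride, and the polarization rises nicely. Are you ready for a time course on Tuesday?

Try the hemimethylated duplex first, because it will probably rise just as far. Three domains seem to cling to DNA by charge so well that methylation hardly matters. You need much more salt, and then more protein to make up for weaker binding. Write down 400 millimolar sodium chloride and 1.5 micromolar protein.

Not every lab sees the same behaviour, so test those numbers. Titrate against both duplexes, taking salt from 150 to at least 400 millimolar and protein to several micromolar. You want dissociation constants far apart, with the product still almost saturable. Multiply the constants and take the square root, and there is your protein concentration. Check that mixtures from zero to all product give a straight line.

Now, DNMT1 is inhibited by salt, so let it work without sodium chloride. At each time point, add an equal volume of 3 micromolar fusion in 800 millimolar salt. That stops the enzyme, frees its DNA, and makes detection selective. Wait ten to fifteen minutes, then read.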